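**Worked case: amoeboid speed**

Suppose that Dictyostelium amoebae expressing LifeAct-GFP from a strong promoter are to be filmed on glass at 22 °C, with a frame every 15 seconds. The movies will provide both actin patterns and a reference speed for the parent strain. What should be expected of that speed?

The measurement requires adding something that engages the mechanism being timed. Such additions can change a rate while still yielding orderly data. When bacterial metal export is followed with an isotope, for instance, too much of the unlabelled metal used as a chase can overload cells and slow the label's departure.

Here the addition is abundant LifeAct-GFP. If it hinders actin remodelling, the parent strain will be assigned too low a speed. Whether it does must be measured.

In Drosophila pupal fat body cells with Lsp2-Gal4, LifeAct-GFP is the right starting choice: Utrophin-GFP and GMA-GFP change speed significantly, and it does not. GMA-GFP does so despite previous use there and without Utrophin's conspicuous actin defects. Reputation and appearance therefore validate no reporter, including LifeAct in amoebae.

Track expressing and reporter-free cells by phase contrast at matching intervals, across independent cultures. Divide reporter speed by control speed, subtract one, and attach a confidence interval. Accept the reference only if this bias is tolerable and actin dynamics are normal.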